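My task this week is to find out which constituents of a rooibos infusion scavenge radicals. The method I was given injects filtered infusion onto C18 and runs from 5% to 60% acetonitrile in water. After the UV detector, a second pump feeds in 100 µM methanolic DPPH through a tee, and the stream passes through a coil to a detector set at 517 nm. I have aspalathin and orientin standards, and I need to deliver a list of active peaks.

The usual choice is dilute DPPH like this, and its flaw appears when the radical is injected with the sample. A water-rich reversed-phase separation reduces DPPH as it travels, sometimes erasing the peak even at 1 mM. In that arrangement I would inject increasing concentrations of DPPH alone and work where the ratio of radical to reduced form levels off.

But my tee sits downstream of the column. Only the infusion is separated, and the radical meets its constituents afterwards. That threshold does not apply, and millimolar reagent would just give a huge background against which small dips would be hard to see. I will run the method as written.

1. I will prepare fresh 100 µM DPPH, degas it and shield the reservoir from light.
2. I will start both pumps and wait for a steady signal at 517 nm.
3. I will run a solvent blank through the full gradient, so that baseline changes caused by the eluent are not mistaken for activity.
4. I will inject Trolox to confirm that a scavenger produces a negative peak, and use it to measure the delay between the detectors.
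5. I will inject the infusion three times, correct for that delay and match each reproducible dip to its UV peak.
6. I will run aspalathin and orientin to compare their retention times with those of the active peaks. Anything unmatched will be listed by retention time, and overlapping peaks will be flagged.
7. I will integrate the dips. If any has a flat bottom, suggesting that the reagent ran out, I will dilute the infusion and inject again.

The report will list the active peaks with their dip areas. I should explain that a large dip reflects abundance as well as reactivity, and that slow scavengers may show little response during their short time in the coil.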